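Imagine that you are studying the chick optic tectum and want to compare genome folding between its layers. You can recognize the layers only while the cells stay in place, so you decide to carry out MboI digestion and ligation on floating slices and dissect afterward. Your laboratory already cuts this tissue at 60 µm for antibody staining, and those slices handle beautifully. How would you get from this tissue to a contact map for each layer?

A map rushed out from those slices could have very few useful contacts, and you might blame the small amount of tissue when much of its chromatin was never cut. MboI can perform poorly in fixed sections thicker than about 10 µm, and without cut ends there is nothing to ligate.

So make your slices roughly one nucleus thick, around 8–10 µm. You will worry about tearing them, but strength is the job of the fixative. Begin with 1% paraformaldehyde for four hours at 17°C. Thin liver sections prepared that way survive even an hour of 1.2% SDS at 65°C, a treatment that helps digestion. Avoid histology blocks left for days in 4% fixative.

Now, our thickness limit rests on mouse liver, and chick may differ. Cut several thicknesses, digest them with MboI, and see which give a shortened smear on a gel. Could you substitute micrococcal nuclease for this check? No, because it also digests thicker slices and would reassure you falsely. Always test with the enzyme that will make your library.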